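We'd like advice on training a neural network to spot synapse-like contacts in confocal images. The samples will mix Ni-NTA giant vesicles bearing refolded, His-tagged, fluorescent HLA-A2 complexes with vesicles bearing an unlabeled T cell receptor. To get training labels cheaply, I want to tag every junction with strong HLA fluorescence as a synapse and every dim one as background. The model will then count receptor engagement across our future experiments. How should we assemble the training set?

Give the receptor vesicles their own lipid dye, and label junctions by partner identity before considering brightness. Class I complexes prepared like yours stick vesicles together and concentrate between them with no receptor. Your proposed labels would teach the network to call those junctions synapses, and a test set labeled the same way would reward the mistake.

First image HLA vesicles alone at working loading, with a lipid dye. Run CD58 alone as a negative control and a mixture of CD2 and CD58 vesicles as a positive. Compute junction intensity divided by the sum of both free-membrane intensities, which is 1 for overlap. HLA values above both CD58 alone and the lipid dye confirm self-binding in your batch.

Put those bright HLA-HLA junctions into the training set as negatives, and supply the receptor-marker channel as a model input. Also image HLA vesicles against marked, receptor-free partners. Reserve positive labels for HLA-receptor junctions enriched beyond that control, and start training with this batch if the two groups clearly differ.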